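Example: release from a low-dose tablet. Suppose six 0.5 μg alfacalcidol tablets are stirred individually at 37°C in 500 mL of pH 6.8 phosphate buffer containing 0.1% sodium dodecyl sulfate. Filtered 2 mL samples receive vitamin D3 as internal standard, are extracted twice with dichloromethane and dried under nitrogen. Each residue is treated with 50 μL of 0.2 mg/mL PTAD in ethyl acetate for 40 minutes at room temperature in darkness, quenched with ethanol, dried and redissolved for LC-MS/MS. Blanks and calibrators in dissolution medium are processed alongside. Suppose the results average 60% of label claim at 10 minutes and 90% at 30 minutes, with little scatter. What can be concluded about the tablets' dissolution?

Your tablets give only 1 ng/mL at complete release, so each sample contains at most about 2 ng, or 5 pmol, of alfacalcidol. With the assay depending on derivatisation, it is fair to ask whether 40 minutes leaves much of that untagged. However, you add 10 μg of PTAD, about 57 nmol, which is roughly a ten-thousandfold excess at about 1 mM. PTAD reacts rapidly with the vitamin D diene, and extraction and drying remove the water that would consume it. The reaction should be essentially complete. Even a partial yield would be corrected by calibrators processed in the same medium and by vitamin D3, which carries the same diene. To distort the profile, tablet extracts would have to suppress alfacalcidol tagging selectively, and the highly diluted excipients give little reason to expect that.

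Adsorption to the filter is also conceivable, since the drug is lipophilic and the internal standard goes in afterwards. But the surfactant helps keep it in solution, and consistently recovering 90% of label claim leaves little room for a large loss. Any small loss would make release look slightly lower than it is.

You can conclude that the tablets dissolve rapidly and consistently under these conditions, releasing about 60% of label claim by 10 minutes and 90% by 30 minutes. That describes their behaviour in pH 6.8 buffer with 0.1% SDS at your stirring rate, and incomplete tagging is no reason to discount it.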